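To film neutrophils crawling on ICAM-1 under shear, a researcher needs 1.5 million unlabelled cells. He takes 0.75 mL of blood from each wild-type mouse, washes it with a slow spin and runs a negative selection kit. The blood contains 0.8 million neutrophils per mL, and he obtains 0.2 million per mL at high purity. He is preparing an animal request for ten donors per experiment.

Question 1. What is his recovery, and what might explain it?

Answer. Recovery is purified divided by starting neutrophils, or 25%. Mouse neutrophils often bear platelets and are probably thrown away with them during selection. His spin clears only loose platelets. Staining the starting blood for CD41 on Ly6G-positive cells would reveal the aggregates.

Question 2. If aggregates are common, what should he change?

Answer. He should eliminate platelets in the living donor. With ethics approval, he injects depleting anti-GPIbα at about 2 µg/g intravenously, waits several hours to a day, verifies that platelets are down by more than 90%, and then collects blood.

Question 3. How should he revise his request?

Answer. Donors equal cells needed divided by the product of yield and bleed volume. Doubling or tripling his yield would cut ten donors to five or four. A gain of that size is plausible but poorly established, so he should measure it against isotype controls. Although no assay effects have been reported, he should also compare activation markers and crawling.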